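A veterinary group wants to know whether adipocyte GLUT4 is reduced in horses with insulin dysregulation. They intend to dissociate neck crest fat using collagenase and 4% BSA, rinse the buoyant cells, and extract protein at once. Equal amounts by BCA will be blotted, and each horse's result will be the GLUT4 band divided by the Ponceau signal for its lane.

Dissociate the fat without BSA, and use none in the rinses. The reason follows from how the lane is filled.

A 4% solution holds 40 µg of albumin per microliter. Suppose the rinsed cells contain 80 µg of their own protein and retain the equivalent of 2 µL of digest. The albumin fraction is then f = 80/(80 + 80) = 0.5.

BCA counts both sources, so a nominal load L delivers only L × (1 − f) of horse protein. Ponceau stains both too, giving approximately:

Observed ratio = true ratio × (1 − f).

In this illustration, half the expression seems to vanish. Antibody bound to albumin at 60–65 kDa can also be misread as the roughly 54 kDa target, an error no loading control repairs.

Rinsing lowers f without reliably bringing it to zero, whereas never adding BSA removes the source of both errors. Support for unchanged yield is slight, so halve one horse's sample, prepare it each way, count the cells and blot for BSA.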